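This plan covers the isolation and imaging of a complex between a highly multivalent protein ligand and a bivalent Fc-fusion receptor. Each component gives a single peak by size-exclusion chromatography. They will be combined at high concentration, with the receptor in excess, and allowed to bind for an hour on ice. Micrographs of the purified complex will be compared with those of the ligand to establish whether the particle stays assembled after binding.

Standard practice is to centrifuge cold and load the supernatant, which can throw away essentially all the complex. BAFF 60-mer with excess atacicept, for example, is insoluble on ice but redissolves into intact, coated particles at room temperature. Other pairs may differ, so we will rewarm a chilled aliquot before classing any precipitate as crosslinked. If it clears, we will collect the cold pellet and dissolve it in room-temperature buffer. The size-exclusion column, running buffer and fractions will remain at room temperature, and the early peak will be checked by gel and microscopy.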